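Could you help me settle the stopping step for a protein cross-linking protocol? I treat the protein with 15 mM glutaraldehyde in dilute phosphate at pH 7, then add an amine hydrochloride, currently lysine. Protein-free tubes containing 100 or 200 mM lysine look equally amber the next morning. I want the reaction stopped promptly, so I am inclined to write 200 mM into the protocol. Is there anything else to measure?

Choosing 200 mM from overnight color could give you the slower quench. Extra hydrochloride brings extra salt, which can slow the reaction without changing its endpoint.

Run 20, 50, 100, 150 and 200 mM at pH 7, plus 50 mM with 150 mM NaCl. Read absorbance at 437 nm every five minutes for 30 minutes, and divide by the 24-hour absorbance shared by the high doses. Choose the highest conversion at your deadline. Slowing in the NaCl tube implicates salt. Expect an optimum near 50 mM, although evidence is limited and color only indirectly reflects aldehyde capture.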